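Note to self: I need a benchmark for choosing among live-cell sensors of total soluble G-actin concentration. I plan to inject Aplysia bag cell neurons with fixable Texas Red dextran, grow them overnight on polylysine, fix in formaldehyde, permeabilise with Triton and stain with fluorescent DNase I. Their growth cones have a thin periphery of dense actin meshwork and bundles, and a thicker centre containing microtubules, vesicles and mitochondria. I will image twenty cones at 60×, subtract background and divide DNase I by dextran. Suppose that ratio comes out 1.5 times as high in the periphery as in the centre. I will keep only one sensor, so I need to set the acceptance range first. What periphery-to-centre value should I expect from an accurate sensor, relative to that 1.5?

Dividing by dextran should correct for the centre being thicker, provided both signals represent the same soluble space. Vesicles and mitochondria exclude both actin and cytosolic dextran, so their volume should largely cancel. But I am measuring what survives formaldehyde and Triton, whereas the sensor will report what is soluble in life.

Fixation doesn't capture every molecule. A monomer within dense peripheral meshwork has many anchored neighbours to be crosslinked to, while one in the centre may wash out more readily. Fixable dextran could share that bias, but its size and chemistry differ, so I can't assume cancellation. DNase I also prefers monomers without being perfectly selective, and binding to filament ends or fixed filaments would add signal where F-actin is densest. Those are possible errors in the periphery, but my ratio has a denominator too. Could the centre stain for something other than monomer? It is crowded with organelles, and any probe that they hold would come with no matching dextran. That would pull my ratio down.

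Nothing in my plan tells me which error is larger, so here I have to rely on what has been found experimentally with this stain. In these cones, mitochondria do label, and the signal that resists live extraction tends to be mainly central. The dense peripheral meshwork keeps rather little. That knowledge is limited and gives me a likely direction without a dependable correction factor.

The effect could still matter for my choice. Purely as an illustration, if a fifth of the peripheral signal and two fifths of the central signal were background, 1.5 would become 2.0.

I expect an accurate sensor to read above 1.5, so I will use that as a rough floor and allow steeper gradients. My one check will be to stain sister cells extracted before fixation, and use the fraction of DNase I signal remaining in each region to judge how far the range should extend. I am moderately confident that the stain understates the enrichment.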